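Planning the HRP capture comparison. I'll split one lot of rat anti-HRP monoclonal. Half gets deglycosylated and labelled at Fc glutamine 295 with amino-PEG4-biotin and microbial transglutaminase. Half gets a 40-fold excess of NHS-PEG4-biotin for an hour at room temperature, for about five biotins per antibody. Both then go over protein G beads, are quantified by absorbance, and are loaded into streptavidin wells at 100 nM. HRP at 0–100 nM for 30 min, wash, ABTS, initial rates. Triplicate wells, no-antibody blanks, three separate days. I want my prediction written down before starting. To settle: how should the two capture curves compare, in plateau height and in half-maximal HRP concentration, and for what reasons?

Let's sketch what sets each curve. The plateau counts working binding sites, while the midpoint reflects affinity, binding speed and HRP supply. Biotin at glutamine 295 tethers the antibody through its Fc and tends to leave both arms free. Lysine biotins allow many poses, some with an arm pinned down.

Now suppose we get clean blanks and a reproducible gap, credit orientation, and are wrong. Working backwards, we reach the NHS reaction, where a biotin could spoil a binding site. Protein G and absorbance would both miss that. But we are spreading five biotins over roughly 80 to 90 lysines, or about 6% each. With one or two near each site, we would lose roughly a tenth of the sites. To halve the plateau, about one of every five biotins would have to land destructively. That takes an unusually reactive group at the binding site, which is possible for a particular clone but unlikely.

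We could also misread the midpoint. Assuming 100 µL wells, a rough 0.1 to 1 pmol of sites corresponds to 1 to 10 nM, so the wells can deplete dilute HRP, and 30 minutes may not reach equilibrium. That could nudge the higher-capacity curve to the right without any change in affinity, but it wouldn't alter the ranking at saturation.

So we write down a higher plateau for the Fc-labelled antibody, by roughly two- to threefold as a guess, and similar half-maximal concentrations, probably within about twofold. The main reason is that more sites are accessible, while the working sites in both preparations have essentially the same affinity. The curves should nearly overlay once each is divided by its plateau. The plates alone won't separate orientation from packing density or minor site damage, so we report better capture with orientation as the likeliest cause.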